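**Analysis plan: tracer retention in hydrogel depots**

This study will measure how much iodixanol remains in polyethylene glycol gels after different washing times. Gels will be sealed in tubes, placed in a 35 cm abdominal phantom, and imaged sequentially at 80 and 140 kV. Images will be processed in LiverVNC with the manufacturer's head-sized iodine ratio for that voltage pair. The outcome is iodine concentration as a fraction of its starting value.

We will use the standard processing, with iodine beam-hardening correction switched on.

In choosing this, we considered whether the material being measured follows the size dependence built into the application. Calcium does not, because its ratio varies less than iodine's. At abdominal diameters, it is incompletely removed and underestimated by approximately 20% in sequential mode, where size can raise the ratio. In split-filter mode, where size can lower the ratio, its values may clip at either HU limit. Calcium work would therefore need a measured size trend and a size-matched ratio with the correction disabled.

The signal from iodixanol comes from iodine, and the entered ratio refers to head size. Both assumptions of the correction are met, so no custom ratio is required.

We will draw a central region in each gel, avoiding the tube wall, and record mean iodine concentration. A tracer-free gel will provide the blank. Each blank-subtracted value will be divided by that gel's blank-subtracted starting value, and retention will be summarised by washing time with confidence intervals.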